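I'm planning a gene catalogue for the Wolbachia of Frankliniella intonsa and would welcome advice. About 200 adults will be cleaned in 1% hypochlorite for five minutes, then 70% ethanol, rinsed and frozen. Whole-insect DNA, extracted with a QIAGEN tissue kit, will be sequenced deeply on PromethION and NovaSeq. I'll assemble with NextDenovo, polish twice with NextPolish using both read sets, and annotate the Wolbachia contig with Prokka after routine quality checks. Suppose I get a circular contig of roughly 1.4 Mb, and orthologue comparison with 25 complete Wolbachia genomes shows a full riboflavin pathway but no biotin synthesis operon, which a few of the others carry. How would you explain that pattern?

Let's start with what bacterial assembly and annotation normally expect: a clonal isolate, with one genome and ordinary bacterial genes. Wolbachia suits Prokka, since it uses the standard bacterial code, but we are extracting it from 200 insects along with their own DNA and gut bacteria.

Could that mixture lend us a riboflavin pathway? Surface cleaning leaves gut bacteria, and insect chromosomes can carry Wolbachia fragments. However, Wolbachia's riboflavin genes lie at several separate loci, so we would need several misjoins, each surviving deep long-read coverage, in a circle of the expected size. That is very unlikely.

Could we instead have lost biotin artificially? Pooled strains can collapse into a consensus, and residual nanopore errors can break genes. But frameshifts would leave recognisable fragments, whereas we are missing about six genes spanning several kilobases. The assembler would have to drop a segment that individual long reads easily span. A rare second strain might differ, but that would not change the catalogue of the one we assembled. A quick translated search of the contig would also reveal any decayed remnants.

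So we can read the pattern as biology. Riboflavin synthesis is ancestral and widely conserved in Wolbachia. The biotin operon is rare and patchily distributed, consistent with horizontal acquisition by a few lineages, such as the bedbug symbiont. Most likely our strain kept the ancestral riboflavin genes and its lineage never acquired the biotin operon. Secondary loss becomes the better explanation if we find remnants, or if our strain nests among carriers on a core-gene tree. Thrips feeding on pollen and plant cells plausibly get enough biotin from their diet, so there may be little selection for it. We would catalogue the strain as able in principle to make riboflavin and reliant on external biotin, without inferring that it provisions its host.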